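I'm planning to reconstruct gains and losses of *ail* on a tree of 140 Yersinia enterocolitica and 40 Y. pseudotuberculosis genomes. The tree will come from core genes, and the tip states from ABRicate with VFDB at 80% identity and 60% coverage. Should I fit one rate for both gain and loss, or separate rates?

**Best answer:** Both models will believe your zeros, and you are asking one similarity cutoff to supply them across two species. When a detector responds to only one variety of its target, a change of variety looks like disappearance. Peptide researchers see this when the standard X-ray peak for β-sheets is missing from fibrils that still contain sheets, possibly packed another way.

On your tree, sequence change could masquerade as gene loss. You might infer one ancient event between the species, and erase all the variation within Y. enterocolitica that should inform your rates.

The risk is real for this gene. Your settings can detect Y. pseudotuberculosis *ail*, and other virulence genes, while scoring every Y. enterocolitica carrier as negative, probably owing to a distant reference. Run a known biotype 4 carrier through the unchanged command, and discard that species' zeros if it fails. Annotate the assemblies with Bakta, and align candidates to each species' own *ail* to exclude OmpX. Compare the rate models only after rebuilding your tip states from those calls.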